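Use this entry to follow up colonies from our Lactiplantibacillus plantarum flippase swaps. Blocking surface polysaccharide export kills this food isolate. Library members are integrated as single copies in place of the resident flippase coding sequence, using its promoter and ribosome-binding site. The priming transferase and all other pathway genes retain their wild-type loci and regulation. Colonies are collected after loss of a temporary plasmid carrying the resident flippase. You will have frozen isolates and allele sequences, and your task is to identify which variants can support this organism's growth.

Routine confirmation is sufficient for these isolates. An additional host is needed when hits were selected with pathway entry driven by an inducible promoter. Weak flippases that survive there often fail at native expression, even if that host makes almost normal amounts of polymer with its own flippase. Our selection uses native pathway regulation and gene dosage, so that concern does not arise. Proceed in the existing background.

1. Streak each isolate to single colonies, and confirm by PCR that the temporary plasmid and resident flippase gene are gone. A retained copy could account for growth without any contribution from the variant.

2. Assay for the polysaccharide and discard isolates that make none. A cell that stops initiating synthesis can escape the lethal blockage without having a working flippase.

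3. Rebuild each remaining allele in fresh parent cells with the temporary plasmid present, and verify the insert by sequencing. This separates the allele from other mutations in the original survivor, while the plasmid removes pressure to acquire suppressors during construction.

4. Remove the plasmid as in the selection, confirm its loss, and plate serial dilutions. Process the resident flippase and the unmutated foreign gene in parallel. The first shows what full rescue looks like, and the second shows whether the substitutions were needed.

5. Measure polymer per cell mass, colony size and cell shape beside the wild type. Viable replacements can still be partially functional, and these measurements let you choose suitable ones for later work.

6. Record alleles that reproducibly give growth and polymer as supporting growth at native pathway expression, and freeze the rebuilt strains. Note any yield or shape defect with the entry. You do not need to discount the total for losses on transfer, because the cells were selected and confirmed under the conditions in which they will be used.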